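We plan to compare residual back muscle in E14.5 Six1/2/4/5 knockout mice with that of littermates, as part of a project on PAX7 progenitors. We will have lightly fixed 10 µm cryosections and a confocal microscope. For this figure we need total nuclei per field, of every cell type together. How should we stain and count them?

Counts in a regulatory mutant can mislead when cells are recognised through a protein that the mutation lowers, because faint cells get recorded as missing. That probably explains why citrate and Triton reveal PAX7 only in littermates, while these knockouts need acetone at −20°C for 10 minutes and a 10-minute air-dry before blocking.

But a total nuclear count needs no gene's product to be detected. A nucleus keeps its DNA however little PAX7 it makes. Use an ordinary DAPI stain, about 1 µg/mL for 10 minutes, without retrieval or acetone. Wash, mount, and count nuclei in anatomically matched fields from both genotypes.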